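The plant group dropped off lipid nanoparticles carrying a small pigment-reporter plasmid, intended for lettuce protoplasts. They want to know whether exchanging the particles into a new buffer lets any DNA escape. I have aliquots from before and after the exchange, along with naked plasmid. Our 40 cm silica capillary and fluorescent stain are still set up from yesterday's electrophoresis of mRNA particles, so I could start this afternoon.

First I must apply a neutral coating to suppress electroosmotic flow and flip the polarity to about −10 kV, with 0.6 psi pushing forward. Escaped plasmid should then reach the detector comfortably before the particles. Yesterday's positive voltage works for mRNA, but it would bury free DNA in the signal from particles that also take up stain, and I might tell the group that nothing leaked. I have little evidence for these particular lipids, so I will add naked plasmid to one aliquot and make sure the front peak rises accordingly.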